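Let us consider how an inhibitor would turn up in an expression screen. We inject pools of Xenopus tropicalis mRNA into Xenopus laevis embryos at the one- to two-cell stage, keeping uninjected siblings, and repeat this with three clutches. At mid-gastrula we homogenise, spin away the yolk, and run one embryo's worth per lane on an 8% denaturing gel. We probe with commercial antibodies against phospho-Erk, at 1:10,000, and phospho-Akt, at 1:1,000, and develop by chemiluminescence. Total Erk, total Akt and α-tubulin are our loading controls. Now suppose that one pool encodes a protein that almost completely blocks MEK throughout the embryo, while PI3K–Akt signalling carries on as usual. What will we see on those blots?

Because MEK phosphorylates Erk, we expect the phospho-Erk band, at roughly 42 kDa, to be faint or absent for that pool and clear in uninjected siblings, where FGF signalling is active during gastrulation. Phospho-Akt, near 60 kDa, should be unchanged.

We might ask whether commercial antibodies report faithfully in frog lysate. To hide the inhibition, the phospho-Erk antibody would have to bind unphosphorylated Erk, or an unrelated protein of the same size, about as strongly as its target. But the phosphorylation sites in Erk and Akt are highly conserved between frogs and mammals, and these antibodies are selected to distinguish the phosphorylated forms. We have also removed the yolk, a major source of background. Stray bands at other sizes would appear in injected and uninjected lanes alike, and faint background could not conceal a nearly complete loss.

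Our expectation therefore holds. Across the three clutches, we will see phospho-Erk sharply reduced by that pool, while phospho-Akt, total Erk, total Akt and α-tubulin remain comparable to the sibling controls.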